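A fly geneticist would naturally assume that replacing a mutated gene yields a normal animal. When two proteins come from one RNA, though, the mutation may reduce both, possibly by making that RNA less stable or less well translated. The supposedly repaired flies then underperform, and other impaired animals can look normal next to them.

An immunologist might likewise assume that restoring a missing sugar on HIV's coat obstructs only antibodies to the bare patch. One such mutation also shuts out antibodies that bind nearby, so the patch is credited with their activity. Both researchers are trusting a change to be narrower than it is, and we ask our cytometry users to examine their controls for this.

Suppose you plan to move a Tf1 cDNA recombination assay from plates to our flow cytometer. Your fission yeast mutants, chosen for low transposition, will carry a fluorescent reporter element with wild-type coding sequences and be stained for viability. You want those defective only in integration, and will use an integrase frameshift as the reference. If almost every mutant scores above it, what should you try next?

The frameshift is your broader-than-intended change. Like the added sugar, it removes something besides its target, in this case the integrase protein itself. Like the repaired flies, it then flatters whatever you compare with it, so faults in expression or reverse transcription could be reported as faults in integration.

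Integrase raises Tf1 recombination even when it cannot catalyse insertion. By colony counts, expect about 67% of wild type with inactive protein and 45% with the frameshift. A mutant at the lower figure is a third short and should not be labelled integration-specific. Fluorescence may give different values, so bring several active-site mutants carrying your reporter, already checked for normal protein and loss of integration. Run them with wild type, the frameshift and your candidates, count recombinants per live cell, and reset your cutoff slightly below the active-site average.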